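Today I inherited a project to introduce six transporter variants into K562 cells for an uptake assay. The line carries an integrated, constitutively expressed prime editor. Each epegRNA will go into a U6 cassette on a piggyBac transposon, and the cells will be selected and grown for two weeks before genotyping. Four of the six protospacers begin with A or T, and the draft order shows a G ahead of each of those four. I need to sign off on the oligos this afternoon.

Four of these spacers will be 21 nucleotides long, so I should think about whether that matters. I know it can when a prime editor is delivered as protein and RNA inside virus-like particles. The cells then get one small allotment, the guide is usually in short supply, and an overhanging G seems to hinder its loading. The price at certain loci is something like three- to fivefold. If that were my route, I would hold each spacer to 20 bases by using the native sequence or substituting G at position one.

But my editor is encoded in the genome, and the guide cassettes will be too. Both will be made throughout the two weeks, so there is no brief, fixed dose to run out. An extra G is commonly tolerated under these conditions, and it gives U6 a dependable start. I see no reason to multiply the constructs.

I will approve all six as drafted, verify the clones, and measure editing in the selected pools by amplicon sequencing as planned.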